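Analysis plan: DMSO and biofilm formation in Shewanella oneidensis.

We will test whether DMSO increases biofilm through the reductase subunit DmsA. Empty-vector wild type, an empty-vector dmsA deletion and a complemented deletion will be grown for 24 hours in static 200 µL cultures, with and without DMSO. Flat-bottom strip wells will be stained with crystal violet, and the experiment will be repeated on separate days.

The primary outcome will be bottom staining. Whole-well signal will be secondary, because it includes the interface ring, which vector carriage can increase enough to conceal a doubling driven by bottom attachment. Since this may not apply to our vector, plasmid-free wild type and deletion will accompany every run under both conditions.

Before extraction, all wells will be imaged laterally and from beneath, and each region scored. Dominant or strain-dependent rings will trigger sequential 15-minute extractions in 30% acetic acid: 50 µL confined to the bottom and removed, followed by 250 µL for the wall. Amounts will equal (A590 − blank) × dilution factor × extraction volume, with equal volumes read.

This procedure has not been validated. A pilot must show cleared bottoms, intact rings and sums matching undivided wells, or image intensity will be substituted.

For each region and the total, we will compare DMSO responses between genotypes of matching plasmid status. Unchanged totals with heavy rings will not count as evidence of no response. Dimethyl sulfide production will independently confirm complementation.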